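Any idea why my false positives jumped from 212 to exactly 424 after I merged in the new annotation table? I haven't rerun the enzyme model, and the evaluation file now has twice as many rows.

The merge almost certainly duplicated your rows, so each false positive is being counted twice. Sort by protein ID and compare a pair of rows to see which of these happened:

1. Most likely, the annotation table has two rows per protein, and the join returned both. Confirm with `ann["protein_id"].value_counts()` if you're using pandas. If the rows are identical, drop the duplicates before merging. If they differ, say by source or release, choose one or combine them into a single row.
2. The tables were stacked, or the output was appended to the existing file. Suspect this if the annotation IDs are unique and the unsorted file repeats halfway down. Rebuild it with a left join and overwrite the output.

Either way, start again from the original predictions, using `pred.merge(ann, on="protein_id", how="left", validate="one_to_one")`, which raises an error if either table repeats an ID. If you no longer have the originals, keep just the ID, score and original label columns from the doubled file and deduplicate those.

You should get your original row count and 212 false positives with the old labels. Precision and recall won't have moved if every row was doubled, so add a row count check to catch this in future. If the count changes once you apply the new labels, that reflects reannotation.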